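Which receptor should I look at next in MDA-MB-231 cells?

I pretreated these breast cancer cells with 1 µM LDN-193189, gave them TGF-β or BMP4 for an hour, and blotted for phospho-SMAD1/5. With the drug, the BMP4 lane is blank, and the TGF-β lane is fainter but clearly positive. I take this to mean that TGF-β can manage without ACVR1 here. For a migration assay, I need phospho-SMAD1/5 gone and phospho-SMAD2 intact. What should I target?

That leftover band is expected and doesn't rule out ACVR1. One unproven explanation is that drug-bound ACVR1 still holds SMAD1/5 where TGFBR1 can weakly phosphorylate it.

Keep your 1 µM LDN-193189 and add 0.125–0.25 µM SB-431542. Slight TGFBR1 inhibition hits SMAD1/5 harder than SMAD2, whereas the customary 10 µM shuts down both. Blot both phosphoproteins at the peak, usually around an hour, and pick the smallest addition that brings phospho-SMAD1/5 down to the unstimulated level with phospho-SMAD2 nearly unchanged. Take that mixture into your migration assay.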